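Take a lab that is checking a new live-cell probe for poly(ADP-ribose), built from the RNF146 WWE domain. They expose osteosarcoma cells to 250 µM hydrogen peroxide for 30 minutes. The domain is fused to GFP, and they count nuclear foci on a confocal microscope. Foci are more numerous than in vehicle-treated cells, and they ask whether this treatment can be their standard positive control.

Now, when would that dose worry us? It would if the WWE domains were reassembling a luciferase, because peroxide beyond about 50 µM can suppress the glow and hide a real response. We would then drop the dose and run a nonbinding mutant alongside. But look at what these people measure. They count fluorescent foci, with no luciferase reaction involved, so that ceiling does not apply. They can keep 250 µM, compare foci per nucleus with vehicle under identical imaging settings, and confirm as usual that a PARP inhibitor prevents the increase.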